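How can a cleanup remove the very thing being studied without anyone noticing?

Laser-roughened platinum-iridium electrodes carry loose nanoparticles that must be cleared away. On deep textures, even a brief ultrasonic bath also snaps off useful structure. The surface still looks richly textured, but it stores less charge, and the laser treatment gets too little credit.

In sequencing ancient DNA, enzymes may be added to destroy unwanted by-products containing uracil. They also attack the sample's own uracils, the damage that attests to its age. That signature can disappear from one end of the molecules while yield looks normal.

One action is mechanical and the other chemical, but both reach past their target and leave an apparently sound product.

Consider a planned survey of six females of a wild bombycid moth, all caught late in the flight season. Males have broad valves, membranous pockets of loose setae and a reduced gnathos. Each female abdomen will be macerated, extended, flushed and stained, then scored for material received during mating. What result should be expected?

Again, steps meant to expose and tidy come before the measurement, and they cannot distinguish evidence from dirt. Transferred setae would be as vulnerable as the fragile texture or the ancient uracils, while undamaged cuticle would reassure as falsely as normal yield. The scores may be low whether or not transfer occurs.

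This remains untested for these moths. Sparse evidence from Mimallonidae shows that females can hold apparently male-derived setae in pouches, and that extension alone can eject the majority.

Unlike the enzymes, extension cannot be omitted, since it reveals the anatomy. Instead, photograph each retracted tip dorsally and ventrally before brushing or flushing. Extend slowly, collect what escapes, and repeat the views to check for loss. Compare recovered setae with the male's and the female's own in length, thickness and shape.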